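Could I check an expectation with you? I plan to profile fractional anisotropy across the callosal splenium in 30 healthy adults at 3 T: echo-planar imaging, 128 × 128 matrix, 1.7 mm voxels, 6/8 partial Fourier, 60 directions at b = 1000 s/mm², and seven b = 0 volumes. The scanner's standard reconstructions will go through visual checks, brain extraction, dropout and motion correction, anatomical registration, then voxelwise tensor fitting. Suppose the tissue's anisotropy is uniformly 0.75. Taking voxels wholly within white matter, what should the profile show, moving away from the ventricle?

What stands out is that nothing in your pipeline removes Gibbs ringing, and the splenium borders CSF. At b = 0, CSF is roughly two to three times as bright as white matter, so a ripple of up to 9% of that step could reach 10–20% of the tissue signal. At b = 1000 the CSF is dark, so the ripple won't cancel in the ratio.

Is that enough to matter? A 10% error at b = 0 shifts each diffusivity by about 0.1 × 10⁻³ mm²/s, against a radial diffusivity near 0.35 × 10⁻³. That moves FA to roughly 0.81 or 0.69, even in pure white matter. Averaging seven volumes won't help, and with similar anatomy, some ripple can survive averaging 30 people.

So I'd expect FA to oscillate around 0.75, typically high first, alternating about every voxel and fading away from the ventricle. Add unringing suited to 6/8 partial Fourier before motion correction or any interpolation, or those bands could pass for microstructure.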